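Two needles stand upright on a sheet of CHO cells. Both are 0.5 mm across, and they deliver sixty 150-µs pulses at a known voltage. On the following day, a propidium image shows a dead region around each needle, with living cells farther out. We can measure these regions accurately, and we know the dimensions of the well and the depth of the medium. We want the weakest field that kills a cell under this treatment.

Begin with how the border forms. In a uniform conductor, the field scales with voltage, so a cell at position r experiences V × e(r), where e is the field per volt. Cells die wherever this exceeds a threshold. At the border, therefore,

threshold = V × e(r).

This equality requires that e describe the field actually delivered. Current produces gas at the cathode, and lethal trains of pulses around 100 µs or longer can coat a thin one. Gas insulates, so current shifts and the field may change at both needles. Lost voltage tends to inflate the estimate, but local errors have unknown size and sign. We must therefore repeat the exposure with a larger cathode, whose surface field is lower.

It also requires that r mark where killing ended. As dead cells detach and survivors move in, r can fall. Since e varies roughly as 1/r,

apparent threshold / true threshold ≈ original radius / observed radius.

A retreat from 0.75 to 0.6 mm would thus add about 25%. Staining within minutes errs the other way by counting cells that would reseal.

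The procedure follows from these conditions.

1. Set a 1.2-mm cathode 2.2 mm from a 0.5-mm anode, center to center.
2. Compute e by simulating the real electrodes, well, and liquid depth at 1 V, about 5 µm above the bottom.
3. Pulse in medium buffered with 25 mM HEPES, aiming for a border 0.3–1 mm from the electrode.
4. Add propidium after 2–4 hours.
5. Measure r from the anode center, perpendicular to the line through both needles, since cells can peel near the cathode.
6. Evaluate V × e(r).

Other laboratories have had mixed outcomes, and the cutoff and dimensions are only starting points, so test the assumptions. Look for gas during the strongest train, check heating with a thermochromic sheet, and confirm that another voltage gives the same threshold. For an untested line, stain separate wells up to 24 hours and use the time when the lesion peaks after resealing. The answer holds only for this pulse duration, count, and rate in monolayers.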